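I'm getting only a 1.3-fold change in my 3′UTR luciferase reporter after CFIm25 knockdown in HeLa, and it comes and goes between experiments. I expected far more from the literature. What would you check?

I'd first check whether the knockdown is deep enough to shorten endogenous UTRs, then whether your reporter can respond.

1. Knockdown may be partial or late. Aim for at least 80% protein loss by western. Try 10 to 20 nM siRNA, add the reporter 48 hours later and read a day after that, repeating the siRNA if needed.

2. The construct may not report site choice. It needs both native sites, their upstream CFIm binding elements and downstream sequence. The vector's own poly(A) signal can also compete, so check the ends by 3′ RACE.

3. Too much plasmid can swamp the repressors acting on the long UTR. Try 10 to 50 ng per well of a 24-well plate, keeping cell density consistent.

4. Your normaliser may respond too. Inspect both raw luciferase signals and include a reporter without the UTR.

To separate these, measure long versus total transcript by qPCR on DNase-treated RNA, for both the reporter and a known target such as CCND1 or TIMP2. If neither shifts, fix the knockdown. If only the endogenous target shifts, fix the construct or dose. If both shift, 1.3-fold may be the real effect, because substantial shortening often changes protein output only modestly. In that case, use the RNA ratio as your readout and confirm with a second siRNA.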